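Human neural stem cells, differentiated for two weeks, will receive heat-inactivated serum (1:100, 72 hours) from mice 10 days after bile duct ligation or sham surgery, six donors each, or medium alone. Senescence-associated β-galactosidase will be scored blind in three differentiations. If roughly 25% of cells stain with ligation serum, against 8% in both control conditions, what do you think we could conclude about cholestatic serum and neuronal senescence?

It helps to picture what these cells experience. After two weeks of differentiation, they get a medium change and 1% foreign serum, then sit in it for three days before being washed, fixed and stained. Serum itself can push remaining progenitors towards growth or a glial fate, and crowding can raise β-galactosidase. But cells given sham serum have the same handling and stain at 8%, just like those in medium alone, so ordinary serum exposure does not explain the rise.

With ligation serum they also meet bile acids, bilirubin and whatever else survives heating. Could that simply kill unstained cells and enrich the positive ones? Going from 8% to 25% that way would require losing about two thirds of the culture, almost all from the negative population. After hundredfold dilution, bile acids would be roughly in the low to tens of micromolar range and mostly conjugated, well below detergent levels. Such loss is unlikely and would be obvious from the cell counts you collect while scoring.

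The more relevant limit is what state a blue cell is in. Three days is long enough to start a senescence response, and fixation captures it while the serum is still acting. However, the stain reports lysosomal activity, which can also rise reversibly in stressed neurons, and your cultures probably include glia and progenitors. This leaves the difference intact but limits how you name it.

You could conclude that serum from cholestatic mice contains activity, surviving heat inactivation, that roughly triples senescence-associated β-galactosidase positivity in differentiated human neural cultures. That supports a senescence-like response to circulating factors. To call it neuronal senescence specifically, show p21 or p16 induction and lamin B1 loss in MAP2-positive cells, persisting after washout. The experiment would not yet identify the factor or show that it reaches neurons in vivo.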